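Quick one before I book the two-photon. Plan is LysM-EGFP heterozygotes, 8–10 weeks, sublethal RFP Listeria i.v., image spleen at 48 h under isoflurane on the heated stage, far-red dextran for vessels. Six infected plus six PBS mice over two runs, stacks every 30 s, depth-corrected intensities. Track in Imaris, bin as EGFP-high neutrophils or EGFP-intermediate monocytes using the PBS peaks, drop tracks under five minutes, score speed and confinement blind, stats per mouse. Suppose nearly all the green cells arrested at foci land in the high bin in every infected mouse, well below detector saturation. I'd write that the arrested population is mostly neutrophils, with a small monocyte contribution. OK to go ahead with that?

The proposed sentence depends on brightness identifying the same cell types in an infected spleen as in a resting one. Several possible disturbances look minor. Saturation is excluded by the stated signal levels, and RFP and far-red dextran should add little to a properly filtered green channel. Isoflurane and surgery may alter motility, but both groups receive them. Dropping short tracks favours slow cells, which matters little when arrested cells are the subject.

The infection itself is more troublesome. EGFP reports activity of the lysozyme gene, which can change with myeloid activation and differentiation. By 48 hours, Listeria has recruited inflammatory monocytes and exposed them to strong activating signals, especially at foci. Those cells could brighten into a bin defined in PBS mice, while immature neutrophils released from marrow may also depart from the resting peak. Monocytes are expected at foci by this stage, so the error could be substantial.

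The lesion also changes the optics. Packed leukocytes displace red cells, whose haemoglobin absorbs green emission, so the same cell may look brighter within a focus than in normal red pulp at equal depth. Depth correction would not remove that difference, and crowding can add a bright neighbour's signal to a monocyte's outline. Finding nearly all arrested cells in the high bin is therefore compatible with either neutrophil dominance or a mixed population. Agreement across mice cannot separate these, because the bias would recur in each.

The session can be booked with one addition: fix the imaged spleens in a way that preserves EGFP, and stain sections for Ly6G and a monocyte marker such as CCR2 to count which green cells occupy comparable foci. Staining afterwards avoids disturbing movement with injected antibody. Neutrophils may well dominate, but the risk of undercounting monocytes is considerable, so the population should be called EGFP-high myeloid cells until that check supports the stronger sentence.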